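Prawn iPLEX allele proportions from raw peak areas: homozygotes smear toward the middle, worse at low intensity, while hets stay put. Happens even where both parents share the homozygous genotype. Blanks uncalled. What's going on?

My best bet is background being counted as signal at the absent allele's mass. Raw areas include a roughly constant noise floor, which matters more as the real peak shrinks. With one unit of background at each mass, a true signal of 100 gives a proportion of 0.99, but a signal of 5 gives 0.86. Balanced hets gain equally on both sides and stay near 0.5. The matching homozygous parents argue against a real second allele.

Export each peak's area uncertainty and subtract it from that peak's area before calculating the proportion, setting negatives to zero. This can remove most of a spurious area while barely moving hets. The gain may vary by panel, so plot intensity against proportion before and after to confirm that the homozygotes tighten.

If they don't, plot the absent allele's raw area against the true allele's area in known homozygotes, one SNP at a time. A flat band above zero means background. Subtract its median instead, estimated separately for each allele, or export baseline corrected areas.

If the false peak grows with the true one, look for a salt adduct, about 22 Da heavier for sodium or 38 Da for potassium, and improve the resin cleanup. That usually affects only the lighter allele's homozygote. Low level contamination is less likely, but uncalled blanks can still hold small peaks, so open their spectra. Distinct allele peaks there call for fresh reagents, and a check for primer self extension if they persist.

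If some smear remains, call genotypes from both areas together, letting the clusters shift and widen at low intensity. Fit each SNP's own three cluster means, as homozygotes can still sit well away from 0 and 1. Set the weakest reactions to missing and repeat them with cleaner DNA, since they will otherwise become false hets.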